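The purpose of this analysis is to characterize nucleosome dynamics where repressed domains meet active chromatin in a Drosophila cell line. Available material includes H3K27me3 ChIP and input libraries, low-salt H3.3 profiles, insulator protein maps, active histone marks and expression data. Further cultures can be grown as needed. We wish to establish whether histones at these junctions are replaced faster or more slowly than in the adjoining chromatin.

The primary outcome will be incorporation of metabolically labeled new histones, measured by CATCH-IT in the same line. H3.3 cannot substitute, because its genome-wide relationship with turnover reverses at some classes of site. Both are elevated at GAGA factor (GAF) sites, but at dCTCF-bound boundaries an H3.3 peak coincides with turnover below the local background.

1. We will map transitions finely, since misalignment smears narrow features. Input-normalized H3K27me3 in 200 bp bins will be scored as T = (L − R)/√min(L, R), with L and R being the flanking means, given a positive floor. Candidates must pass a threshold derived from randomly resampled bins, using 4 kb flanks. The bin maximizing |T(4 kb) × T(600 bp)| will define each boundary. This requires sharp transitions, so mixed material such as whole embryos is excluded.

2. Boundaries will share one orientation, confirmed by greater expression and active marks on the euchromatic side.

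3. Classes will be defined by proteins bound within 1 kb, so that opposite trends cannot cancel. Each protein's non-boundary sites will form a comparison set.

4. We will measure nucleosome density and plot it with H3.3 and labeling for each class. Labeling at the H3.3 maximum, expected about 200–600 bp into euchromatin, will be compared with its flanks. This comparison decides the direction, even when H3.3 disagrees. GAF sites will serve as the positive control.

5. Every dip will be reassessed after accounting for occupancy, because nucleosome depletion can lower labeling under some normalizations.

Should labeling fail, we will report H3.3 enrichment without implying faster exchange, however well replicates agree. We will also state that existing labeling favors locally reduced turnover at dCTCF boundaries.

Prior support is limited to averaged profiles in one fly line, so no effect size is assumed. Conclusions will not extend to single sites, other species or the causes of boundary formation.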